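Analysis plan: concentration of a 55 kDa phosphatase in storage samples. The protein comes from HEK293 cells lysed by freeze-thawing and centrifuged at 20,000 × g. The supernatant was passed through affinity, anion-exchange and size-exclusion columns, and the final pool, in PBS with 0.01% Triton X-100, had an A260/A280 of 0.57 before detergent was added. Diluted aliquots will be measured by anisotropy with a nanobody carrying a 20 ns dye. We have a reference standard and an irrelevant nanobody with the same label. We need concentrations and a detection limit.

Calibrate directly in the storage buffer and calculate the detection limit from buffer blanks, with no further sample treatment.

Extra preparation is needed when this kind of probe is used in crude freeze-thaw lysate. There, DNA and RNA remain after spinning and can slow the unbound nanobody, raising the baseline and shrinking the usable range. Such samples should be digested with nuclease first. Our material has passed through three columns, and its absorbance ratio is that of protein essentially free of nucleic acid. A nuclease would have nothing appreciable to act on, and the warm incubation would put the phosphatase at needless risk.

The analysis will proceed as follows.

1. We will dilute the reference standard in PBS with 0.01% Triton X-100, covering the approximately linear response below probe saturation. At least ten wells will contain probe and buffer alone.
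2. Standards, blanks and samples will receive the same probe concentration and final volume. They will stand for 10 minutes and be read at one temperature, because temperature affects tumbling.
3. After subtracting probe-free buffer intensities from each channel, we will calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects for unequal channel sensitivity.
4. Parallel wells will receive the irrelevant nanobody, and their anisotropy will be subtracted from that of the specific probe. We expect this control to read alike in samples and buffer.
5. We will regress corrected anisotropy on standard concentration and inspect the residuals for curvature. Samples above the linear range will be diluted and measured again.
6. Each concentration will be calculated as (corrected reading − intercept)/slope, multiplied by the dilution factor.
7. The detection limit will be 3.3σ/slope, with σ the standard deviation of the corrected blanks. Lower values will be reported as not detected.

Should the control read unexpectedly high in a sample, we will check probe-free aliquots for optical background and then examine nonspecific binding or aggregation. The reported limit will apply to purified protein in this buffer only.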